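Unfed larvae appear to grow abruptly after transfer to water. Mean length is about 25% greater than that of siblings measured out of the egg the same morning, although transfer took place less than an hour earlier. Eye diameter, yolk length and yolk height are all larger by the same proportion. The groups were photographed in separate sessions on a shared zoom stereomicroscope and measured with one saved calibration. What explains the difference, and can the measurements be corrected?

The zoom almost certainly differed between sessions. Straightening or swelling would not enlarge eye, yolk and length equally, whereas a magnification error does.

You can correct the measurements if each session's images include something of known size, such as a ruler or dish grid. Recalibrate each session from that, since either could be wrong. Also check that image resolution matched. Otherwise, photograph a stage micrometer at the original zoom settings, if known.

Failing that, divide the transferred group's measurements by the ratio of mean eye diameters, about 1.25. This assumes equal eye size and permits only relative comparisons, so rephotograph fresh siblings together if you need absolute sizes.

In future, use a zoom click stop and photograph a micrometer every session.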